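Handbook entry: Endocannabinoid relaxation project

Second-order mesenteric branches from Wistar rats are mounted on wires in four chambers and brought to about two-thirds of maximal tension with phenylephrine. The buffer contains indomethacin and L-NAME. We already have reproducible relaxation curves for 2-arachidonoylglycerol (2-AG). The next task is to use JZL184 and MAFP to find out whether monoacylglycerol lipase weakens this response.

1. Pretreat for 40 minutes with 300 nM JZL184 or 30 nM MAFP. Both act covalently, so time compensates for low concentration. The customary 1–10 µM risks relaxing the artery directly and faking potentiation.
2. Before testing 2-AG, run inhibitor against vehicle in contracted segments for as long as a curve takes, because these ceilings rest on thin evidence.
3. If the inhibitor lowers tension, use less. Topping up phenylephrine leaves the confound in place.
4. Apply 2-AG from 1 nM to 10 µM. If enhancement is missing, try longer incubation first, since more inhibitor endangers tone.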